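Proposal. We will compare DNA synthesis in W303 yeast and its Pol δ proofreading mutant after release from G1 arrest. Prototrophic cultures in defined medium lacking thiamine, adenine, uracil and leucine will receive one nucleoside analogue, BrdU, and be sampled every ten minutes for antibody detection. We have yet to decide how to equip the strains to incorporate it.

Review. An analogue that cells must import and then activate raises the question of whether the customary genes address the step that actually fails. If the supplied enzyme suits the compound badly, extra import achieves little, and a weak response gets misread as biology.

That risk arises with araA and araC on this medium. Their first phosphorylation is the main barrier, and human adenosine kinase plus deoxycytidine kinase sensitises yeast with no foreign transporter.

But the trouble requires a mismatch between the compound and the borrowed design, and there is none here. BrdU is a thymidine analogue, exactly what standard labelling strains were built for. Integrate hENT1 and herpes thymidine kinase into both strains and label as usual. The kinase pair used for ara nucleosides is unnecessary.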